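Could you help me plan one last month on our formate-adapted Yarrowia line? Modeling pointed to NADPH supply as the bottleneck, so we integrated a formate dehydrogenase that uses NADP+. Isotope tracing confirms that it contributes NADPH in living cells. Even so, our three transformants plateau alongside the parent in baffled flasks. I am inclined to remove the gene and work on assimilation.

Leave the gene in until you have tested it under antioxidant protection. Formate inhibits complex IV, and added NADPH supply may push reactive oxygen species (ROS) high enough to erase the gain. Neither tracing nor modeling shows that cost.

Grow the parent and engineered line, three clones each, with either 10 mg/L butylated hydroxytoluene from a 1,000-fold acetone stock or acetone alone. Reduce the dose if the parent suffers. Passage repeatedly beside carbon-free controls, since reserves can support about two doublings.

From final biomass, calculate I = (treated engineered / treated parent) / (untreated engineered / untreated parent), with a log-scale confidence interval. You need both I above one and treated transformants that outperform the treated parent.

If you get both, confirm by priming precultures with 10 µM menadione for six hours, then try coexpressing cytosolic superoxide dismutase or glutathione reductase.

Support comes from one lineage and other labs report mixed outcomes, so check your own ROS with dichlorofluorescin diacetate. Persistently high ROS leaves the question open. Turn to assimilation if ROS was never elevated or falls without better growth.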